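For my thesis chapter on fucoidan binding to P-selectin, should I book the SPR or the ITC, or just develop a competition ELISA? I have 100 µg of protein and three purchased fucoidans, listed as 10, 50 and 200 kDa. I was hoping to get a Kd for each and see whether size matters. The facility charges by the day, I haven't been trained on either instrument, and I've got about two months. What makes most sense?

I'd develop the competition ELISA, which fits your protein supply and deadline. Skip ITC, where one titration could consume all 100 µg. SPR needs little protein, but fucoidans are polydisperse and multivalent, so avidity and rebinding make any fitted Kd an apparent value. The ELISA gives IC50s, which are a defensible comparison provided you report them as such.

Aliquot the protein and reserve 20 µg. Coat with 50 µL per well at 1 to 2 µg/mL overnight at 4 °C, using 5 to 10 µg per plate, then block with BSA. Work in HEPES-buffered saline with 1 to 2 mM calcium throughout, including washes, because ligand binding requires it. Use biotinylated PSGL-1 made with the glycosylation and sulfation needed for selectin binding, or a biotinylated sialyl Lewis X polymer, and detect with streptavidin-HRP. Order the probe now, titrate it on a few strips, and choose a concentration giving about half-maximal signal.

Run each fucoidan from about 0.001 to 100 µg/mL, narrowing the range for three independent repeats. Include uncoated wells, EDTA to confirm specific probe binding, heparin as a positive competitor and unsulfated dextran as a negative one.

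The bigger limitation is that three purchased fucoidans probably differ in sulfation and purity as well as size. A powder can even give a plausible SEC size yet contain no fucoidan, and its failure to compete would look like a size effect. While the probe ships, check each for the infrared sulfate band at 1210 to 1260 cm⁻¹ and send samples for sugar and sulfur analysis, unless you have lot-specific data. Replace any lacking fucose or sulfate. Then check the sizes by SEC, and compare IC50s by mass first, since molar units automatically flatter long chains and mean nothing until identity is confirmed. If size is the chapter's central claim, fractionate one verified product by SEC or ultrafiltration and compare those fractions, rechecking their sulfate content.

Allow three weeks for development, three for measurements and two for slippage. If you have no usable signal by week three, or your supervisor needs direct binding data, book two SPR days with a facility operator. Immobilise P-selectin at low density, flow the fucoidans over it and a reference surface, and try 1 to 2 M NaCl for regeneration. Report apparent affinities only where the fits support them.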